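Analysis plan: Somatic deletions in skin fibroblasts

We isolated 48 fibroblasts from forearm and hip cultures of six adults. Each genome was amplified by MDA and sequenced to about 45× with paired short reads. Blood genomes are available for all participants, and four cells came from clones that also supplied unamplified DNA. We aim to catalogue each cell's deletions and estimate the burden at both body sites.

Calls will rest on linkage to germline heterozygous SNPs, with one discordant read tolerated on the deletion haplotype and a support threshold fitted per cell. Mapping and clipping errors produce occasional reference-looking reads at genuine deletions, so insisting on complete agreement would forfeit around 30% of them.

Read assignment. We will derive a consensus from each breakpoint's clipped sequence. Reads over 70% identical to it will count as support if clipped within 3 bp, or if unclipped and mismatched to the reference. Flanking pairs with inserts more than three standard deviations above the mean will also count.

Linkage. Candidates will need two supporting reads, and the better-supported allele will define the deletion haplotype. A candidate will fail if any linked SNP shows two or more non-supporting reads on that haplotype, or any support on its homolog.

Exclusions. We will remove candidates when inverted pairs exceed 40% of support, when internal heterozygous SNPs average above 10% minor allele fraction, or when blood either carries the deletion or is uninformative.

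Calibration. Tolerant linkage passes additional chimeras, which become rarer as support rises, whereas true deletions should arise regardless of depth. For each fibroblast, T(c) will equal the candidate count at support c over the number of positions with c phaseable reads. We will fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Calls must reach the smallest t for which ΣE/ΣT over c ≥ t is below 0.1. Cells without a successful, decaying fit will be excluded.

Burden. We will extrapolate k1 to the whole genome, because roughly three quarters of it cannot be phased.

Verification. We will measure recovery of phaseable inherited heterozygous deletions at tolerances of zero and one. Precision will be assessed in the unamplified clones, since resequencing MDA product reproduces early chimeras. Kilobase calls, particularly those with junction homology, will remain provisional and be examined for lost depth and heterozygosity.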